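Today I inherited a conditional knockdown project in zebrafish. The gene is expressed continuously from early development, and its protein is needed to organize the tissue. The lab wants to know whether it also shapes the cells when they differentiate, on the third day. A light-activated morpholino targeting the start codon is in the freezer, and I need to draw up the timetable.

My instinct is to switch it on just before differentiation, but that would leave the existing protein at work, and I could miss a real requirement. I need time for binding and then decay. I will count back about 22 hours, so an onset at 52 hours post fertilization would mean light at 30. Even ten hours ahead may be too late. That lead is only a rough guide for my protein, so I will test times on either side, keep the latest effective one that spares tissue organization, and stain at onset before believing a negative.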